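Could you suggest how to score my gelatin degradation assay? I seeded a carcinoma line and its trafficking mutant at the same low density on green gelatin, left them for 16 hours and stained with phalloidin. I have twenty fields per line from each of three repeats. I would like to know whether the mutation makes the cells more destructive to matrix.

Score two kinds of damage. Protease shed on vesicles can attack gelatin far from any cell, and that may change much more than digestion underneath. Looking only under cells misses it, while one total blurs it.

Outline the cells from phalloidin. Report spots within outlines per degrading cell, and spots beyond them divided by cell-free area (field minus outlines).

Then film both lines on that same gelatin. If the line with more outlying spots is no faster, extra travel is an unlikely cause, although proving secretion requires examining the medium.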